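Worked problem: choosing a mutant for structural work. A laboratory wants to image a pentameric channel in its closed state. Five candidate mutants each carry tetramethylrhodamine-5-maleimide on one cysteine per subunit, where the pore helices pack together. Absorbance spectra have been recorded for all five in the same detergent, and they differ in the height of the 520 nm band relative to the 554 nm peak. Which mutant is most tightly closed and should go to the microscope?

The spectra cannot settle the choice. The 520 nm band comes from dyes stacked face to face, which requires freedom to turn as well as closeness. A tight bundle can hold short-tethered dyes out of alignment, so the strongest band may belong to a loose, open mutant. Rank the candidates by homo-FRET, the energy transfer between identical dyes that depolarizes their emission.

1. Label each mutant at about 0.05 and 0.5 dye per subunit, matching these levels across mutants.
2. Measure anisotropy, r = (IVV − G·IVH)/(IVV + 2G·IVH), with G = IHV/IHH. The letters give the excitation and emission polarizer orientations.
3. Confirm that the sparse samples agree and that mean lifetimes are similar throughout, since quenching can raise anisotropy.
4. Subtract heavy from sparse anisotropy. The largest difference identifies the best candidate for a closed bundle.

Do not convert this ranking into distances without modeling dimers and mixed labeling. Evidence for increased stacking on opening is narrow and its mechanism unproven, so calibrate the band with known open and closed samples before using it as a state marker.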